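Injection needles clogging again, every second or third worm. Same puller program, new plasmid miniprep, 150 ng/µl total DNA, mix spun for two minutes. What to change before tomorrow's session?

The new miniprep is the likeliest culprit, probably through carried-over column fines or precipitate that a two-minute spin won't clear.

- Spin the mix at full speed for 15 minutes, move the top half to a fresh tube, and spin again just before loading.
- If there's time today, repurify the plasmid with an extra wash and a dry spin, or pass the mix through a 0.22 µm spin filter.
- Let worms crawl on an unseeded plate first, since bacteria also block tips.

Your DNA concentration is fine, and I'd leave the puller alone. If clogging persists tomorrow, load an old mix that worked. If that flows, remake the prep. If it also clogs, break the tip slightly wider and use fresh oil and pads.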